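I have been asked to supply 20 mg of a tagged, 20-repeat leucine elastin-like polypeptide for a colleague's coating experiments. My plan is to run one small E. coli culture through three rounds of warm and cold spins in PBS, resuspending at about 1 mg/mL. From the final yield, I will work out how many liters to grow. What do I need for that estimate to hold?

My estimate multiplies expression by recovery, and recovery depends on the polypeptide dissolving each time I chill it. I can't take that for granted. Long leucine versions dissolve near 5 °C, but a tagged 20-repeat one is known to stay aggregated after heating and a short chill. Above about 0.4 mg/mL it is said to leave precipitate during ordinary purification. I could throw away product three times and then blame the culture.

Other labs' experience is mixed, so I need my own answer. I'll warm and spin a small portion, bring its pellet to 1 mg/mL in ice-cold PBS, and mix gently on ice for half an hour. After a cold spin, I'll load pellet, supernatant and an unheated sample side by side on a gel.

If the supernatant holds the product, the usual protocol stands. If a lot remains below, I'll shorten the warm step, keep tubes off the bench and bath sonicate on ice before each cold spin, then repeat the gel. I'll save all pellets and calculate the culture volume from the procedure whose recovery I have confirmed.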